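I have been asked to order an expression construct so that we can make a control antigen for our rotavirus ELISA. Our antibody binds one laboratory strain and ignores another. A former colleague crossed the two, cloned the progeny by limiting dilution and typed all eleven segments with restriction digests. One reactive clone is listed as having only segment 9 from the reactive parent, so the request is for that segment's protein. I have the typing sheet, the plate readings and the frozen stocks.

The whole order rests on one tube being what the sheet says it is. That well could have received several particles, and a digest can overlook a substantial second version of a segment. The antibody might be binding a different protein from a second reassortant, or a protein altered by mutation.

So I will first sequence all eleven segments from the passage used in the ELISA, along with both of our parents. I need the raw traces, since a consensus would conceal double peaks at the sites where the parents differ. I will also note any new substitutions.

Could a minority give this much signal? In the linear range it would need a share of (observed − low)/(high − low), with the parents as low and high. A saturated plate could need far less, so clean Sanger traces won't settle it.

I will therefore plaque-purify again, then sequence and test several subclones. They inherit their founder's mutations, so I also want an independently derived reassortant and the reciprocal one. If binding follows segment 9 throughout, I will place the order.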